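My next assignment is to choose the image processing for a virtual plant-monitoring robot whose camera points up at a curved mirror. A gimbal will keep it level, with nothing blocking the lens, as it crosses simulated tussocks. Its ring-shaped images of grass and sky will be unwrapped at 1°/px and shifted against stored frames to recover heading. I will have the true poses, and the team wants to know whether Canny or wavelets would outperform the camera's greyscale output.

Once I unwrap the ring, I have an ordinary panoramic compass, and the mirror gives me no reason to trust raw output as my only benchmark. With level, open views of simulated tussocks, raw greyscale is about the worst choice. At my resolution, making the sky black puts the same pixels on a par with Canny and ahead of wavelets. Either filter could look impressive against the camera output while adding nothing over a mask.

I will crop away the mirror rim and camera reflection for every method, then make a second greyscale stream with its sky set to zero. The stored frames must get that treatment as well as the live ones.

All four streams will run on identical poses at 1°/px. For each, I will find how far sideways the robot can be before one location in ten has a heading error over 22.5°.

The team will see both greyscale results. I will recommend a filter only if it reaches further than the better one, and otherwise I will specify that pixel stream.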